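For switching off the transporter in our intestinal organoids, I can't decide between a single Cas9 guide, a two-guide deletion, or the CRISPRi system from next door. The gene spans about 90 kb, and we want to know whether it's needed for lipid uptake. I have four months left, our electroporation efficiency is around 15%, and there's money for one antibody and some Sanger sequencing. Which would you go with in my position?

I'd use two guides to remove one early, essential exon, then pick clones. Deleting all 90 kb would be inefficient, while a deletion of a few hundred bases can be screened by cheap PCR. Choose an exon shared by all isoforms whose loss shifts the frame, and avoid cutting in exon 1 or near the start codon, where downstream starts can rescue some protein. Even a little transporter could make normal uptake hard to interpret.

At 15% delivery, enrichment matters most. Electroporate Cas9 RNPs with a fluorescent tracer, or a Cas9-GFP plasmid, sort positives, and plate sparsely with 10 µM Y-27632. Screen 30 to 50 organoids with flanking and internal PCRs, Sanger the candidates, and keep two or three knockouts plus wild-type clones from the same experiment. Allow about ten weeks, and work out the uptake assay meanwhile. Spend the antibody money on one with knockout validation and an epitope downstream of the deletion.

A single guide is simpler, but needs more sequencing and can leave in-frame alleles. CRISPRi wins if next door already has it working in intestinal organoids, or if knockouts won't grow, though residual transporter could make a negative result ambiguous. Get their vectors now, and switch if you have no edited clones by week six.

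For the assay, differentiate towards enterocytes and, if the transporter is apical, use monolayers or apical-out organoids so that the lipid can reach it.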